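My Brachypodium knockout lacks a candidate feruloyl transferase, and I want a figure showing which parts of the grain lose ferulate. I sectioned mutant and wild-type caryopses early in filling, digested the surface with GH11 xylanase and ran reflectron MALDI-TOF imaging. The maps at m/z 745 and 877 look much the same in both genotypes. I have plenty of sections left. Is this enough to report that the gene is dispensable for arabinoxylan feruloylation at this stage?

Not yet, because those maps could look alike even if the mutant had lost most of its ferulate. Young grain arabinoxylan can be densely acetylated. A pentose plus an acetyl is two daltons lighter than a feruloyl group, so acetylated fragments at 743 and 875 drop their M+2 isotopes into your channels. At roughly a tenth of an abundant parent peak, these can dwarf the real signal, and separating them takes resolving power near 70,000. You may have shown only that both genotypes are similarly acetylated.

This is known from young wheat and needs checking in your species. Here is how to settle it.

1. Search your existing spectra for peaks repeating every 42 Da. If both genotypes lack them, this interference is excluded. If they are present, continue.
2. Test an acetylxylan esterase, such as a CE6, against a feruloylated standard to establish that it preserves ferulate. An alkaline wash would destroy what you are measuring.
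3. Exchange the esterase and xylanase into water and spray them finely onto spare sections. Begin with xylanase at about 5 U/mL and 0.3 µL/mm², and allow three hours at 40 °C under saturated humidity.
4. Find an esterase dose that abolishes the 42 Da repeats, and give it to both genotypes. This is the step that decides whether the comparison means anything.
5. Run adjacent sections without esterase to record acetylation in each genotype.
6. Deposit a uniform internal standard, such as xyloglucan heptasaccharide, and then DHB containing equimolar dimethylaniline.
7. Require that 743 and 875 vanish in both genotypes while 745 and 877 persist in the wild type. Correct for any leftover parent by subtracting about 10% of its intensity from the peak two daltons higher, and regard small differences as unresolved.
8. Compare feruloylated-to-nonferuloylated ratios tissue by tissue, as relative values.

Only if the genotypes still match after deacetylation do the images support your conclusion.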